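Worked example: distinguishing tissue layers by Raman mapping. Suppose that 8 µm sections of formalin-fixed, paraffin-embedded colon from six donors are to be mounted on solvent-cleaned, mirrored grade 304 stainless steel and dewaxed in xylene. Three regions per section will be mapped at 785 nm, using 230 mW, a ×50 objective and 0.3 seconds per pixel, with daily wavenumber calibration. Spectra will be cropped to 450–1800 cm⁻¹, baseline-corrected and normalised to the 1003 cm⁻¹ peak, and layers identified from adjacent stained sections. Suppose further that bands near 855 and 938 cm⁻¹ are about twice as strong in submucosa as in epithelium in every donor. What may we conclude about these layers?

An 8 µm section transmits most 785 nm light, so the laser does reach the steel. To mislead us, the steel would have to produce narrow bands that track the tissue layers. Clean, polished steel has no appreciable Raman bands in this range, its passive oxide is only nanometres thick, and its weak, smooth background is removed by baseline correction. The same surface lies beneath both layers, and its main effect is to reflect light back and strengthen the tissue signal.

The difference therefore belongs to the tissue. Bands near 855 and 938 cm⁻¹ are characteristic of collagen, arising from proline and hydroxyproline ring vibrations and backbone C–C stretching. The 1003 cm⁻¹ reference comes from phenylalanine, which is common in cellular proteins but relatively scarce in collagen.

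We may conclude that submucosa is richer in collagen, relative to other protein, than epithelium, as expected for connective tissue. The twofold figure is a band ratio rather than an absolute concentration, and it consistently distinguishes the two layers in all six donors.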